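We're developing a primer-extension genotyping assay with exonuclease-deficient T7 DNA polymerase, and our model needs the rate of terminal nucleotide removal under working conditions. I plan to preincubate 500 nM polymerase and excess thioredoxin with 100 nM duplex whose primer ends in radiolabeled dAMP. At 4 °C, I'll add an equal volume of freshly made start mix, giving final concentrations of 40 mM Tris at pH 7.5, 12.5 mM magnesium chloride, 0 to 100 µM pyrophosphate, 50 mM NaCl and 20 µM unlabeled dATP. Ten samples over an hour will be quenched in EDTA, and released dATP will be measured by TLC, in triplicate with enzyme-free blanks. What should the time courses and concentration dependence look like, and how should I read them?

If removal is the only fate of the label, released dATP should rise as a single exponential toward a plateau. Its rate should increase with pyrophosphate, though it may stay nearly linear through 100 µM, giving you an efficiency without separate maximum rate and binding constants. Enzyme excess should keep most duplex bound, and unlabeled dATP both refills the vacated site and prevents appreciable reincorporation of label. Residual exonuclease would give dAMP, which TLC distinguishes. Magnesium pyrophosphate precipitation is possible, but fresh mix and these low concentrations make it a lesser concern.

All of this requires the labeled nucleotide to remain terminal, and your chase could prevent that. If the next template base is T, 20 µM dATP will bury the label almost immediately. Even opposite another base, or at a blunt end, a polymerase without proofreading may add dAMP over an hour. I can't predict that rate for your sequence at 4 °C, but it could compete with slow pyrophosphorolysis. TLC would show extended and unextended primer together at the origin, and enzyme-free blanks would reveal nothing.

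Rapid burial would give little or delayed release, resembling very slow chemistry. Slower, effectively irreversible burial would give an early plateau that rises with pyrophosphate. The fitted rate would then be the sum of removal and extension, overstating removal, while rate multiplied by fractional amplitude would approximate the value you need.

Use a duplex whose next template base is not T, and before the full series, run the zero and 100 µM pyrophosphate time courses on a denaturing gel as well. If the label stays at primer length until released, fit exponentials and plot their rates against pyrophosphate. If longer products accumulate, use initial release rates divided by the starting labeled duplex instead. Either result describes removal at 4 °C and should enter your model only for that temperature.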